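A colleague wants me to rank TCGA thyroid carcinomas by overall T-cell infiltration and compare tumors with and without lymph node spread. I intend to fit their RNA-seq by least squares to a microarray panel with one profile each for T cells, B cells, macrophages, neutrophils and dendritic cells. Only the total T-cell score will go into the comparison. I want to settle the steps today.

Thyroid RNA-seq against microarray references does bring one problem to mind. When CD4 and CD8 T cells are fitted separately in these data, their estimates correlate at -0.3 or below. That would be my cue to remove the tumors' most expressed signature genes and fit again.

My panel has a single T-cell profile, though, and the question is about T cells as a whole. There are no separate CD4 and CD8 coefficients to exchange signal, and no correlation between them to calculate. Extra rounds of gene removal would have neither a trigger nor a stopping point, and could cost me useful information. The standard workflow is the right one.

First, I will restrict the analysis to the thyroid tumors, match gene identifiers across platforms, and batch-correct tumors and references together. Sequencing and array values are not on a common scale as they come.

Second, I will compare the reference profiles and keep only one of any cell types correlated at 0.9 or above, retaining T cells as my target. Nearly identical profiles are hard for a regression to tell apart.

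Third, I will find the top 1% most expressed signature genes in each reference and remove the union of those lists. Squared error would otherwise give these large values too much influence.

Fourth, I will fit each tumor by nonnegative least squares, choosing weights of zero or more that minimize the summed squared differences between observed and reconstructed expression.

Finally, I will rank tumors on the T-cell coefficient, plot it by node status, and compare the two groups with a rank-sum test. It is a relative score for one cell type across this cohort. Coefficients are not comparable between cell types, so I won't add it to the B-cell score or divide it by the macrophage score.

I will run the ordinary fit once and use its T-cell coefficient for the lymph node comparison.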